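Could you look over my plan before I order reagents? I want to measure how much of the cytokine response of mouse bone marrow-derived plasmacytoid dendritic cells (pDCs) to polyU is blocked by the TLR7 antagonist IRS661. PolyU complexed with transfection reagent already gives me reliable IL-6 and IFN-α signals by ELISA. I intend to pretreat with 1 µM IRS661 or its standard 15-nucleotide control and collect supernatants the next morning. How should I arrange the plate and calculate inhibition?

The usual comparison treats that 15-mer as inactive, but at 1 µM it can induce IL-6 and IFN-α in mouse pDCs by itself. It can also raise polyU-driven IL-6, exaggerating inhibition, while looking inert on agonist-driven IFN-α.

1. Order a scramble of IRS661 instead: a fully phosphorothioated 20-mer of identical base composition, without the 5′ inhibitory motif, CpG dinucleotides or guanine runs. Use both oligos at 1 µM.
2. Run vehicle, scramble and IRS661 in medium alone, with transfection reagent alone, and with complexed polyU. Measure both cytokines throughout.
3. Accept the scramble only if, across independent cultures, it stays at baseline without polyU and matches vehicle with polyU. Replace it if it stimulates, and lower both oligo doses if it inhibits.
4. Subtract the unstimulated vehicle baseline, then calculate inhibition as 1 − (IRS661 response / vehicle response). Repeat with the scramble as reference. Disagreement means the control is affecting your answer.

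The evidence comes from one laboratory, and scrambling guarantees nothing, so keep the agonist-free wells.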